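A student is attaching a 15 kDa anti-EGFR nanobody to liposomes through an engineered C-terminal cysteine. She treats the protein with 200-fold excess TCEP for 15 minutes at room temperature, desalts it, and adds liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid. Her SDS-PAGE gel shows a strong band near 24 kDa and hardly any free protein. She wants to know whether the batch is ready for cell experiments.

**1. What has she probably made?**

The number of anchors is estimated as (conjugate mass − free nanobody mass) / PEG-lipid mass. Here that is (24 − 15) / 3, or three. The intended single-anchor product would be near 18 kDa, two anchors near 21 kDa, and a nanobody dimer near 30 kDa. She should not write off the extra mass as odd PEG migration. The disappearance of free protein shows that it reacted, but not how many times.

**2. How could one engineered cysteine lead to three anchors?**

The nanobody also has an internal disulfide, and being buried does not reliably protect it. Her TCEP treatment can apparently open that bond, giving three thiols for the dense maleimide surface to capture. Orientation or fold may suffer. This explanation is inferred from gels of one nanobody, and a loss of binding has not been demonstrated. An exact count needs mass spectrometry.

**3. How should she remake and check the batch?**

The changes that matter most are gentler reduction and less maleimide. She should use 200-fold TCEP for 5 minutes at room temperature, or 15 minutes on ice, and spin-desalt immediately. The liposomes should contain 4 mol% each of maleimide-PEG-lipid and methoxy-PEG-lipid. Dropping to 1–2% maleimide can leave over half the protein uncoupled.

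She should couple at pH 7.4 with 12–500 maleimides per nanobody for 2 hours at room temperature, continue overnight at 4 °C, and quench with 100-fold cysteine over maleimide.

Before dialysis, she should run samples beside free nanobody, comparing a few reductions and maleimide fractions at her intended loading and constant total PEG. Her original treatment serves as the harsh reference. The best condition keeps both conjugated / (conjugated + free) and the 18 kDa share of conjugate high. Finally, she should test binding on EGFR-positive and EGFR-negative cells, including competition with free nanobody.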